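How far can I trust a protein with something hanging off it? I've been reading about a Toxoplasma kinase whose fluorescent degradation tag hampers parasite gliding before degradation is switched on, probably through bulk. Removing the kinase then seems to make no difference.

Parkin errs in the opposite direction. Disabled, this enzyme barely accumulates on damaged mitochondria, yet a self-associating tag restores accumulation, probably by strengthening attachment. Either way, the tag changes the answer.

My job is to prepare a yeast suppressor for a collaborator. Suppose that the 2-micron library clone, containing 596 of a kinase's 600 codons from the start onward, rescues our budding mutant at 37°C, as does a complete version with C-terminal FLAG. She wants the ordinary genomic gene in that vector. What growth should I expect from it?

I'd be predicting an unmodified protein's behaviour from two modified ones, each with possible contacts gained or lost. FLAG is one attachment, and translation past the insert into vector provides the other. Growth might, like Parkin's accumulation, exist only because of them. Unlike those bulky tags, mine are probably both short, but even about ten foreign residues can produce suppression. Her plasmid could therefore rescue fully or not at all, and I can't give odds.

Before promising anything, I'll sequence both junctions and translate to the first stop. I'll build her full-length, untagged gene with its native promoter and 3′ UTR, and spot it with both existing plasmids and empty vector on the same plates. Only comparable rescue will let me tell her that extra wild-type kinase suppresses.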